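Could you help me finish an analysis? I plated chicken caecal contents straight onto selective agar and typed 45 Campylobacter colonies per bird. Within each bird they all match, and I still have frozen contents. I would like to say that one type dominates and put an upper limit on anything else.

Any limit from those picks applies only to pickable colonies. Abundant types can grow on the same plate unpicked, and your type could be just a fifth of the caecal population. Extra picks will not fix that.

Deeply sequence porA amplicons from your frozen contents to estimate abundance, with a known mixture to check PCR bias. Whenever you plate, also harvest and sequence all growth, including confluent areas, to see what is culturable. Until then, report one type detected among 45 colonies, with other abundant types not excluded.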